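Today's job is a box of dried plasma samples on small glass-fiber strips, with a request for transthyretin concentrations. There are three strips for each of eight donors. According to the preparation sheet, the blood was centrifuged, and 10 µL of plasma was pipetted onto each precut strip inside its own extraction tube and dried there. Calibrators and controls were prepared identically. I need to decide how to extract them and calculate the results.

Do I need to choose a particular part of each strip? That matters when whole blood separates by flowing along glass fiber and only a portion of the plasma zone is analyzed. The first 5 mm beyond the red cells can then give nearly twice the protein per area, so the estimate depends on where the scissors go.

These samples were separated in a centrifuge, and each tube holds a measured 10 µL of plasma. There is no red-cell edge, and however the protein spread during drying, the entire aliquot is still in the tube. Trimming would just throw away part of a known volume.

I will proceed in the ordinary way, adding extraction buffer and internal standard to each tube and extracting the intact strip. The calibrators and controls will get the same treatment. Because their volumes and handling match the samples, I can read concentrations directly from the calibration curve. Once the controls pass and the triplicates agree, I will report each donor's mean and coefficient of variation.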